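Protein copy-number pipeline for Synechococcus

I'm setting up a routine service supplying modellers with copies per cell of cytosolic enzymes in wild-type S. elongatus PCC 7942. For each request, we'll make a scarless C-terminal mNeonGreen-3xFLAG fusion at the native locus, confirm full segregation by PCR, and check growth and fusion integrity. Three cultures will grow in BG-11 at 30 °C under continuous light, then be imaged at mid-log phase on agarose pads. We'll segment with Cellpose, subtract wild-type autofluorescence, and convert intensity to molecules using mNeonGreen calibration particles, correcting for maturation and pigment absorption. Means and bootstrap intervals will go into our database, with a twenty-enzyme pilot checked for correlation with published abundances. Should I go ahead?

Moving from a lit flask to an agarose pad, a cell abruptly loses its usual light and carbon supply. Its metabolism and cytosolic pH shift within minutes, but most enzyme pools turn over far more slowly, and mNeonGreen should tolerate that pH range. I don't expect prompt imaging to change the count much. Circadian variation should be modest for most proteins under continuous light. Full segregation deals with the multiple chromosome copies, and autofluorescence, pigment absorption and maturation are already addressed.

The enzyme's earlier life concerns me more. Its transcript now carries roughly 800 extra bases, which may change its stability. The protein then spends every generation with a folded domain and an acidic FLAG tail in place of its own C-terminus. Bacterial proteases often recognise C-terminal residues, so the tag could protect a normally short-lived enzyme. It could also hinder assembly and hasten removal, or reduce activity and prompt compensatory expression. The microscope could then count the fusion perfectly while reporting an abundance the wild-type cell never has.

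Would the checks notice? Scarless insertion preserves the promoter, but not necessarily turnover. Many enzymes can change severalfold without affecting growth, and an intact fusion band says nothing about the untagged level. A pilot spanning orders of magnitude can correlate well despite severalfold individual errors, and it cannot validate the next enzyme, because tag effects depend on the target. The bootstrap intervals would omit this bias, while modellers would take the numbers as wild-type values.

I would go ahead with one addition: for each enzyme, compare tagged and wild-type cultures grown side by side using targeted mass spectrometry of shared native peptides, normalised per cell. I would use that ratio and its uncertainty to correct the imaging estimate, labelling unverified entries as fusion abundances. Many tags will probably be harmless, but I'm fairly confident that the present checks risk missing those that aren't.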